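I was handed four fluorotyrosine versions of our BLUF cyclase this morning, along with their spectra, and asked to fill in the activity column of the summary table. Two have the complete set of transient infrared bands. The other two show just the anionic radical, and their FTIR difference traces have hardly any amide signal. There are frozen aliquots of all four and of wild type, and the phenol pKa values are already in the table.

Those traces come from two different operations, a single excitation and a subtraction. The first could hide an inefficient route to a long-lived lit state, which a lamp would gradually fill. The second removes any protein that is already lit-like in the dark. I was about to count the FTIR as confirmation of two dead enzymes, but either could have a roughly normal kcat/KM.

I can't lean on a pKa cutoff either, because fluorination also moves the reduction potential.

What I really need is an ATP series under continuous light for all five proteins. I'll couple pyrophosphate to NADH loss at 340 nm, fit v = kcat[E][S]/(KM + [S]), and tabulate both constants and their ratio. I'll include absolute dark rates to catch pre-activation, plus quenched reactions with coupling reagents added afterward.

Beforehand, I'll check whether prolonged illumination nudges the flavin absorption redward. A few nanometers would raise my hopes, though support for that clue is limited.

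For now, those two cells will say, "No light state was detected, and activity has not been measured."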